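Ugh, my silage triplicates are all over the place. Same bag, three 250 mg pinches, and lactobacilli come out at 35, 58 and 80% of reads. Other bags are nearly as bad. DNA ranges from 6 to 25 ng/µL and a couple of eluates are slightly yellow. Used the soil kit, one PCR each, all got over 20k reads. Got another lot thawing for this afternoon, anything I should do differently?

Yes, homogenise a much bigger sample before taking your 250 mg. Silage is patchy, and a pinch of leaf, stem or kernel can carry quite a different community, so subsampling is the likeliest cause. Uneven lysis comes next, then inhibitors, which the yellow eluates hint at. Your read depth is fine.

For this afternoon:

1. Thaw in the fridge or on ice, keeping the bag closed, and process promptly because air lets spoilage organisms grow.
2. Mix material from across the bag, chop it with clean scissors and weigh out 10 to 25 g.
3. Add nine volumes of cold sterile PBS, ideally with 0.05% Tween 80, and stomach for 2 minutes or shake hard for 15 to 30 minutes.
4. Strain through a filter bag or sterile gauze, and spin 30 to 40 mL at about 10,000 g for 10 minutes. Wash the pellet once in PBS to remove acids and pigments.
5. Resuspend in about 1 mL and split into three bead tubes. Beat them all identically, since lactobacilli are tough to lyse, and include a buffer blank. Freeze a spare pellet too.
6. Don't skip the kit's inhibitor removal step, and add an extra column wash if colour persists.

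To confirm the cause, take the three old extracts from one bag and amplify each in duplicate, neat and diluted 1:10. Stronger bands after dilution mean inhibition, so dilute or clean up those extracts. If the repeats sequence consistently but the pinches still differ, the variation arose before PCR. Also check chloroplast and mitochondrial reads in your existing data now, since varying plant DNA alone could shift those percentages. Remove them and recalculate.

If today's triplicates agree within about five to ten percentage points, compare two separate washes from one bag, then move to one extraction per bag. If washes still disagree, grind 20 g or more in liquid nitrogen and subsample the powder, accepting more plant DNA. Use one method for all bags you'll compare, redoing the earlier ones if you can.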